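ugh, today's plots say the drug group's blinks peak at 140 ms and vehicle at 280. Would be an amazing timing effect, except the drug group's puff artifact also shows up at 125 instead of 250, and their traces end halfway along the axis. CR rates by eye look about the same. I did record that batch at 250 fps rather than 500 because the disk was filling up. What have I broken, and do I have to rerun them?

Almost certainly your analysis is treating the 250 fps videos as 500 fps, and you shouldn't need to rerun anything. Each frame is being counted as 2 ms instead of 4, which halves every time and ends the traces halfway along the axis. Doubling puts the puff back at 250 ms and the peak at 280, the same as vehicle, so the big timing effect goes away, unfortunately.

To confirm, take one drug video and count the frames from cue onset to puff. You should get about 62 or 63, against 125 for vehicle. Then rebuild the time axis for each recording from its timestamps or actual acquisition rate. Be wary of the video header, which can hold a default playback rate. If the puffs still don't line up, look for a hardcoded cue onset frame.

Rescore from the raw traces, because anything defined in frames also covered the wrong duration, including the baseline, startle exclusion, CR window and smoothing. The CR window matters most, since it may have run past the puff and counted reflex blinks as CRs. Velocities will have been doubled too. For the final comparison, drop every other vehicle frame and run both groups through identical settings. A 4 ms resolution is plenty for blink timing.

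Since frame rate and treatment went together, check whether exposure or lighting changed as well, and normalize closure to each session's full reflex blink. Adding a check that the puff lands within a couple of frames of its expected time will catch this automatically next time.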